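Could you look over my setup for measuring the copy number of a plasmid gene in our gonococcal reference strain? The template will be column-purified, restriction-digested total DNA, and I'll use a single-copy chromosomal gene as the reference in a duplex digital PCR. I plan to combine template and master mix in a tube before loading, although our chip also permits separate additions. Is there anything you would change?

Copy-number data arise when template molecules distribute randomly among wells, so that each target's positive fraction reflects its concentration. Loading order becomes a concern when counting whole gonococci, since PCR reagents lyse them and could disperse their DNA before partitioning. Your template is already purified, leaving no cells to break.

Mix it thoroughly with the reagents, at a dilution that leaves plenty of negative wells for both targets. Calculate copies per well as −ln(fraction negative), then divide the plasmid value by the reference value. Include a no-template control and premix as planned.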